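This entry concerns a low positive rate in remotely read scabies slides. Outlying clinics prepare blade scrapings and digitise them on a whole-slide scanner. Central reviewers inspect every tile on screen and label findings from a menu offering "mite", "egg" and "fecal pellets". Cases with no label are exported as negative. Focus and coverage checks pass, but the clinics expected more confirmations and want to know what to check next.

Check the label menu. Mites severed during collection and shells broken by hatching have no label, so even perfect scans can be exported as negative. Add "mite fragment" for detached mouthparts, body pieces or legs, and "eggshell fragment" for split shells, halves, slivers or scraps. Supply example images, have ambiguous shapes reviewed twice, and reopen the archived negatives. Report rates under both the old and the expanded menus. As many as a third of positives might have been missed, but that figure is uncertain, so let the rereading establish your number.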